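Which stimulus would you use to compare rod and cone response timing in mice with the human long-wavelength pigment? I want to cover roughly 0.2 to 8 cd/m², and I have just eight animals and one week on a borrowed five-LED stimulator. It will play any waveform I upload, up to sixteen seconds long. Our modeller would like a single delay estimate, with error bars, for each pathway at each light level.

I'd use a sum of sinusoids, delivered as separate rod-isolating and L-cone-isolating stimuli by silent substitution, with S-opsin held constant. You get phase at every frequency at once, and the delay is minus the slope of unwrapped phase (degrees) against frequency, divided by 360.

Try 4.25, 5.75, 7.25, 9.25, 11.75, 14.75, 18.25 and 22.25 Hz. These loop cleanly in sixteen seconds and keep second-order distortion off your test frequencies. Choose starting phases that minimise the peak excursion, and match rod and cone contrasts.

After overnight dark adaptation, work upwards through 0.2, 0.7, 2.5 and 8 cd/m², adapting for three minutes at each. Eight sweeps per pathway, interleaved in blocks, makes about 30 minutes. Fit only components at least three times the neighbouring noise, get one delay per mouse, and report means with 95% confidence intervals across mice. Tell your modeller these are apparent delays that include retinal filtering, and compare pathways over a shared range where phase is roughly linear.

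At 2.5 and 8 cd/m², the rod stimulus can give an inverted, cone-like response whose slope would pass for a fast rod delay. This may not hold in every lab, so check your phases, referenced to pigment excitation. If they sit about 180° from the cone phases across frequencies, report those levels separately from the rod delays.

Spend day one measuring LED spectra, linearity and timing with a spectrometer and photodiode, and day two piloting. Cones at 0.2 and rods around 2.5 cd/m² will probably be weakest. If they're lost in noise, use single sinusoids at full contrast at four or five closely spaced frequencies. White noise is better if you need the whole impulse response, but spreads your contrast more thinly.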